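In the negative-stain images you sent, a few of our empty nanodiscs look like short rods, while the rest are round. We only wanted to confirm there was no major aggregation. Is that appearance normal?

Yes, that is normal. A nanodisc is shaped like a coin, so it looks round when lying flat on the grid and like a short rod when standing on its edge. Side views should be about 5 nm thick and roughly as long as the round particles are wide.

You may also see a few rods lined up like a stack of coins. This commonly happens during staining and drying, particularly with phosphotungstate, and does not by itself mean that the discs associate in solution. Significant aggregation would appear as large, irregular clumps across many fields.

Separate round particles with a few short rods are what you would expect from a good preparation, so you can go ahead with your experiments.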